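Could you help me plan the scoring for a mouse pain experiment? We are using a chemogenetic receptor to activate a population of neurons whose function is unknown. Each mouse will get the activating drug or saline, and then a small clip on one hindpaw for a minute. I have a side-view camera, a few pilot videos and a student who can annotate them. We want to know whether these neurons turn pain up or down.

The usual starting point is to count licking while the clip is on and call a decrease analgesia. That could give you the opposite of the truth. A mouse that responds intensely shakes its paw, which probably leaves it less opportunity to lick. Licking can therefore drop whether your neurons relieve pain or worsen it. To tell which, you need to time shaking and keep scoring after the clip comes off.

1. Commit now to three main outcomes: shaking time during the pinch, licking during the pinch, and licking after removal.
2. After dosing, film an unstimulated baseline, the 60-second pinch and a fixed recovery period. Start with five minutes, and check in pilot mice that controls settle within it.
3. Have your student mark the start and end of every shaking and paw-licking episode in all three periods. Report seconds and bouts, since single licks are too fast to count.
4. Read the outcomes together. More shaking, followed by licking that continues after controls have stopped, means a heightened response even if licking during the pinch fell. Conclude that pain is reduced only if responding drops, no other pain behavior takes over, and the mice move normally.
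5. If you want one clip score, use (shaking seconds + licking seconds) / observed seconds, counting overlap once. Show both components, because this score is unvalidated and can conceal a switch.
6. Check that the drug alone causes neither behavior at baseline. Log jumps and escape attempts, and run an open field to look for impaired movement or general hypervigilance.
7. Confirm the direction with another sustained stimulus, such as mustard oil. Unchanged heat latencies or formalin licking would not rule out an effect.

Evidence for this reversal is limited, and competition between the behaviors has not been tested directly. Look for it in your own mice by plotting shaking against licking and inspecting each bout timeline.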